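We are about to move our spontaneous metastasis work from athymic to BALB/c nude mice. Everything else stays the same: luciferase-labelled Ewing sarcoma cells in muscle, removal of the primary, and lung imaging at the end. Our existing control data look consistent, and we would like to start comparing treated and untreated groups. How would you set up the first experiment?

Score and power it on lung histology. In this host, metastases can be about as common yet too small to image, so adding mice will not rescue luminescence.

Fix every lung, including dark ones, and examine evenly spaced H&E sections. Provisionally expect almost no signal but tumor in 50–60% of controls. Detecting 60% versus 20% needs about 23 evaluable mice per arm (80% power, two-sided 5%).

Support for this is limited and labs disagree, so begin by imaging and sectioning lungs from about ten untreated animals, then adjust your numbers.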